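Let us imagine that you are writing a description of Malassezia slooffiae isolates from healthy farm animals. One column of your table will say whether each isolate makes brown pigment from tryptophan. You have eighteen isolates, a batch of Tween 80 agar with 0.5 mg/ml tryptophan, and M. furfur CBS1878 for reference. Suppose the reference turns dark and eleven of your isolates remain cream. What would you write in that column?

The colour of a plate comes from a particular yeast working on a particular medium. It takes up tryptophan and makes indoles, some of them brown, and a capable strain can show very little colour on the wrong base.

We know this from M. furfur. CBS14141 looks feeble on plain Tween 80 agar at up to 0.5 mg/ml tryptophan. Put it on peptone-free modified Dixon or minimal agar, and it browns more as the dose rises. Your reference, CBS1878, browns on all three, so it would look splendid while a producer beside it was overlooked. Whether the effect extends to M. slooffiae has not been established, so here is how you check your own isolates.

First, prepare the Dixon base. Each litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Notice that there is no peptone, so an ordinary bottle of modified Dixon is a different recipe.

Second, pour it with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Alongside, pour Tween 80 agar with 0 and 0.5 mg/ml.

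Third, apply equal inocula, incubate at 30 °C, and look on days 4 and 8. Always judge colonies and agar against that isolate's tryptophan-free plate of the same medium.

Fourth, compare the two media at day 8. If tryptophan makes an isolate brown on Dixon while it remains pale on Tween 80 agar, your original plate underestimated it.

Finally, if you want to go further and call something a low indole producer, remember that many indoles have no colour. Compare cultures grown with and without tryptophan by liquid chromatography–mass spectrometry before making that claim.

So, for today, write "unclassified" beside those eleven names, and fill in the column from your Dixon plates.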